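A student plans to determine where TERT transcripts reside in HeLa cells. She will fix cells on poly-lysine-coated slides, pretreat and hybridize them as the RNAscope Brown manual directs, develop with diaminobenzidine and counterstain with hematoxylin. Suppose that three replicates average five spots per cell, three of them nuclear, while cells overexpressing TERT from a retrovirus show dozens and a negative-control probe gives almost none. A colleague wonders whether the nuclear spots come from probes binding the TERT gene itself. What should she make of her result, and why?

RNAscope produces a spot when pairs of probes bind side by side on a single-stranded target and support an amplification complex. Hybridization takes place at about 40°C, and the standard pretreatment for cultured cells exposes RNA without a step to melt chromosomal DNA. The TERT gene therefore stays paired with its complementary strand and is essentially unavailable to the probes.

Three nuclear spots may resemble a gene copy number in aneuploid HeLa cells, but the colleague's explanation would require those loci to be opened efficiently in most cells, which this protocol does not do. The nearly blank negative control separately shows that nonspecific background is low, and the dozens of spots on overexpression show that the probes detect TERT RNA.

She should read the spots as transcripts. Her cells contain about five detectable TERT RNAs each, with roughly 60% in the nucleus and 40% in the cytoplasm. The nuclear pool may include nascent, incompletely spliced or retained RNA.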